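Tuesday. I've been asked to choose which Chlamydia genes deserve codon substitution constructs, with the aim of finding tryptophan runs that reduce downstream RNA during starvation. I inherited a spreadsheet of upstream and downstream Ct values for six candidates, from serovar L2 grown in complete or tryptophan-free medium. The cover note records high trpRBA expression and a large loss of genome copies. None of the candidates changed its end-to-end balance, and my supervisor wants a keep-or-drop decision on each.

Numbers like these could come from unresponsive genes, or from bacteria still scavenging enough host tryptophan to charge their tRNA. That mechanism is unproven, but withdrawal can cause persistence and full-looking trpRBA induction without polarizing ytgCR. The cover note therefore cannot justify dropping anything. Worse, mutants tested this way would have no wild-type effect to abolish.

I need to rescreen before ordering constructs. I'll use tryptophan-free medium containing 120 µM indolmycin over hours 8–28, alongside its vehicle counterpart and complete medium, then confirm with titrated interferon-gamma. A run counts only if ytgD:ytgA sinks below the control values. I'll also assay within ytgCR, since an operon response doesn't ensure an internal one.

After checking that the flanking assays are 95–105% efficient, I'll rank candidates by the decrease in 2^(Ct5′ − Ct3′), watching groEL_1 and ompA for nonspecific loss. Reproducible responders get constructs, which will test whether the codons matter.

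The treatment distinction rests on one gene, and all six could still be negative. For now, each gets marked "undecided, tested by medium withdrawal only."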